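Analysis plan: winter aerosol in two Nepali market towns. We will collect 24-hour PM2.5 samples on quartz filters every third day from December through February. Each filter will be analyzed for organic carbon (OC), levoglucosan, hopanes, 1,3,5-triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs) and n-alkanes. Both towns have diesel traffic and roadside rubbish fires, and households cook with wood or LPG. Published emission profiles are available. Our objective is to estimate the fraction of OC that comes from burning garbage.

The base chemical mass balance will include LPG combustion, represented by natural gas if necessary, although it lacks a unique tracer. Gas can supply substantial PAHs while contributing only 1–2% of OC. Omitting it can shift those PAHs to garbage burning, raising that estimate by roughly half, because triphenylbenzene is only one weighted constraint. Evidence for this magnitude is limited, so we will rerun without gas, changing nothing else, and report the difference. Neither similar fit statistics nor lower unapportioned OC will justify dropping gas.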